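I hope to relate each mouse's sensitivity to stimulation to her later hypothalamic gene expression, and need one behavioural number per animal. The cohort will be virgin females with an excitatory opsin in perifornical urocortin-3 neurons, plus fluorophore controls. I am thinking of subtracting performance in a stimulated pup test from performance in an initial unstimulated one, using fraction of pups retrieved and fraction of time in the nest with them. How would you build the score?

Virgin females whose first pup encounter is unstimulated keep retrieving when these neurons are later activated, probably through learning. Your subtraction could therefore rank mice largely on noise.

Keep them pup-naive and stimulate from the first encounter. Run ON, OFF, ON, evenly spaced by at least 24 hours, with identical light and order for controls. Confirm a group-by-session interaction, expecting the deficit mainly in session three.

Before scoring individuals, check that OFF-to-ON changes vary more in opsin females than in controls, and that locomotion, opsin expression and fibre placement don't explain them. Otherwise you have no grounds for calling the differences sensitivity.

Then, for each of your two fractions, try d = OFF − second ON and z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. Average the two z values. The score is provisional, and its OFF term comes after stimulation, so it is not an untreated baseline.

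Start with the laser on, and take the score to your expression analysis only once it passes those checks.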